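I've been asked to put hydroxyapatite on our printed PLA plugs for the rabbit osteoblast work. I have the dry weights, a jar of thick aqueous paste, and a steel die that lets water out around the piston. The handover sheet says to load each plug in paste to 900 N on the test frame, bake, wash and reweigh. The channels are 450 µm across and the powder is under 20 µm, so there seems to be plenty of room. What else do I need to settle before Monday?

The sheet omits speed. Our usual 2 mm/min would reach 900 N yet could leave the plugs nearly bare, probably because the paste drains and stiffens before entering. Roomy channels won't prevent that. I'll use displacement control at 150 mm/min straight to the target, first checking yield and overshoot on spares. If it overshoots, I'll lower the trigger and keep the speed. The evidence is preliminary and comes from calcium carbonate, so I'll also vary speed at fixed force and baking, and work where weight gain levels off.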